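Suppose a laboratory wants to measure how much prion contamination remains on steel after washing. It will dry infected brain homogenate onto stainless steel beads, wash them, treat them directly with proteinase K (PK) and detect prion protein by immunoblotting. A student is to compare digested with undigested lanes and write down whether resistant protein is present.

A hasty report would call unshifted bands a failed digestion and overlook real contamination.

**Why is band position a poor test here?**
Resistant protein in suspension drops by about 6–8 kDa, but protein dried onto steel can survive as weaker bands at the starting positions. This is established for RML6 on 316L beads, digested in place and detected with POM1. Other systems could show either pattern.

**What should the student compare instead?**
The student should dry, wash and digest uninfected beads exactly like the infected ones, then blot both sets and both free homogenates with and without PK. Uninfected beads must give a strong signal that PK removes, and free infected homogenate must shift. If either control shows incomplete digestion, the student adjusts it and repeats.

**What follows if both controls pass and infected beads keep unshifted bands?**
Those bands are resistant prion protein. Steel might shield cleavage sites, or dried deposits might exclude the enzyme, but neither idea has been tested and this blot cannot decide between them. The student should record residual contamination.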